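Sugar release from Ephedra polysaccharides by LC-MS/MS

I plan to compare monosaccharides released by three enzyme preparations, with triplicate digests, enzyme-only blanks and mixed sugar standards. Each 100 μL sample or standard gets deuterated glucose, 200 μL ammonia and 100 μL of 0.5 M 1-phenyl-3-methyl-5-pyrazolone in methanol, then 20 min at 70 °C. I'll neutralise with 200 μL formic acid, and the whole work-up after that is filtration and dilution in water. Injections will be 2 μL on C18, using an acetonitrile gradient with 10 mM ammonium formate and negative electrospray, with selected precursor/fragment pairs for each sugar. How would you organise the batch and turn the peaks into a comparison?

I'll check first whether the label can run out. Each tube gets 50 μmol. Even a generous 0.5 mg of released sugar is roughly 3 μmol, consuming 6 μmol at two labels per sugar, so there is plenty.

That leaves me wondering about the excess, since nothing extracts it. Roughly 50 μmol in 600 μL is 80 mM, or about 30 μg per 2 μL injection undiluted. A 50-fold dilution brings that to roughly 0.6 μg, which an analytical C18 column handles comfortably. To suppress signals, it would have to overlap the sugars, but free label generally elutes ahead of the doubly labelled derivatives. Any tail would also affect the identically treated standards, so I don't expect it to distort the comparison.

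Next I'll set acid against base. If both are concentrated, roughly 5 mmol of formic acid meets 3 mmol of ammonia, giving a formate buffer near pH 4. That quenches the reaction, and the volatile salt, roughly 0.1 M after dilution, passes through near the void.

I'd therefore keep the work-up, dilute everything equally and divert the early salt and label to waste. I'd label digests, enzyme blanks, a no-enzyme substrate control and six to eight standard levels together. I'd run a reagent blank and the curve, then the digests in mixed order with a pooled check every ten or so injections, and close with standards. Isomers share transitions, so I'd assign them by retention time.

For each sugar, I'd divide its area by the deuterated glucose area, read the amount from its own curve, and subtract the matching enzyme blank and any free sugar in the substrate. After scaling to the whole digest, I'd compare the three preparations as μg released per mg polysaccharide, giving the triplicate mean and spread, with molar proportions alongside.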